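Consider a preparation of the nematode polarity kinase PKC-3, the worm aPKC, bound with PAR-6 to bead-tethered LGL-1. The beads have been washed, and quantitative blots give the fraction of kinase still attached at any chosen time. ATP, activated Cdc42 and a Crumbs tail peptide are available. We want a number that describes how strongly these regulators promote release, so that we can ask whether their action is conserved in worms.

The natural first attempt is to add ATP with and without regulators and divide the rates. To see why this can fail, suppose that the stalled kinase holds ADP from its first phosphorylation. ADP leaves with a slow rate constant s, which regulators increase. The empty kinase then binds ATP, phosphorylates and detaches with a fast rate constant a.

If a fraction e starts empty, and P never releases, the bound fraction is approximately

F(t) = P + (1 − P)[e·exp(−at) + (1 − e)exp(−st)].

Only the second exponential reports regulation. Isolated aPKC complexes behave as though e is large, around four-fifths, so the fast term dominates and the rate ratio approaches one. Cooling alone does not cure this. We must push e toward zero by supplying ADP, leaving

F(t) = P + (1 − P)exp(−kt),

where k is an apparent constant reflecting ADP departure. The procedure follows from this.

1. Load the beads with 10 µM ADP in 20 mM Tris pH 7.4, 150 mM NaCl and 10 mM MgCl2, and equilibrate at 16 °C. Provisionally, allow 10–15 minutes and keep the ADP present.
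2. Sample time zero. Introduce 1.4 µM Cdc42 Q61L, 100 µM GTPγS and 100 µM peptide, then 100 µM ATP without delay, since warm regulators slowly dissociate the complex themselves.
3. At 16 °C, withdraw beads at 2.5, 5, 10 and 15 minutes. Separate immediately, rinse once in Tris-buffered saline with 0.1% Tween-20, and add loading buffer.
4. Fit the normalized kinase-to-bait ratio. Differentiating at zero gives an initial release rate of k(1 − P). Divide this by the ATP-only rate, using early slopes for shallow curves.
5. Run regulators without ATP, and each separately with ATP, to assess background and cooperation.

Occupancy is inferred from curves, and the model holds in worms only if ADP exit is the regulated bottleneck. Test it by checking that loading suppresses ATP-only release and regulators restore it. A surviving fast phase calls for longer loading or more ADP.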